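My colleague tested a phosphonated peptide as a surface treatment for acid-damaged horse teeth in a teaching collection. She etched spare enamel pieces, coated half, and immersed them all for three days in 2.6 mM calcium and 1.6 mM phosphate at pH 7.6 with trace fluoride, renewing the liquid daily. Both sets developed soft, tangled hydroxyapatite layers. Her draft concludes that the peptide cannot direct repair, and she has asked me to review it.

A rich buffer is the customary shortcut, but it can bury effective and ineffective surfaces alike in disordered mineral, probably by precipitating spontaneously. Neither daily renewal nor trace fluoride reliably prevents this. Her conclusion is therefore premature. She should repeat both groups in artificial saliva for roughly six days, still renewing it daily, then compare hardness and look for aligned growth continuous with the enamel. This approach has only limited in vitro support, so she should verify that uncoated horse enamel stays largely free of deposits before judging the peptide.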